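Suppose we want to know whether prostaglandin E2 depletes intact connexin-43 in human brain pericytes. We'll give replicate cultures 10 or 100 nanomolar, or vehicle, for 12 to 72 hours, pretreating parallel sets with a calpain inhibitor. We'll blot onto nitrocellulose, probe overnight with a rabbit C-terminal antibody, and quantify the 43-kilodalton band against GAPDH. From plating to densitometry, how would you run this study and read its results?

I first ask whether a C-terminal antibody measures the right thing. Calpain could remove its epitope and leave the rest of connexin-43 in the membrane. But a clipped molecule is no longer intact, so that signal loss is exactly what we want to count. It only prevents me from claiming that the whole protein has disappeared.

Routine blotting also assumes a readily extracted protein running as one band. Connexin-43 forms Triton-resistant plaques and runs as phosphorylated forms at roughly 41–46 kilodaltons. Prostaglandin E2 could shift it among these, but SDS lysis and measuring the whole cluster handle that easily.

I would plate matched-passage pericytes at equal density and treat near confluence with vehicle, 10 or 100 nanomolar, each with and without inhibitor added an hour earlier. I would renew the treatments daily and harvest at 12, 24, 48 and 72 hours with time-matched vehicles, checking viability. I would lyse in SDS with protease and phosphatase inhibitors and EDTA, sonicate, warm without boiling, and run roughly 10–20 micrograms on a 10–12% gel. After nitrocellulose transfer and blocking, I would probe overnight at 4°C with a phosphorylation-independent C-terminal antibody, then image within the linear range, checking GAPDH against total protein.

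A fall in the full-length signal relative to GAPDH and vehicle would show depletion of intact connexin-43, while a mobility shift with an unchanged sum would not. If the inhibitor prevents the fall, judged against inhibitor alone, that supports calpain involvement, though not necessarily direct cleavage. A persisting fall would send me to messenger RNA and lysosomal turnover.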